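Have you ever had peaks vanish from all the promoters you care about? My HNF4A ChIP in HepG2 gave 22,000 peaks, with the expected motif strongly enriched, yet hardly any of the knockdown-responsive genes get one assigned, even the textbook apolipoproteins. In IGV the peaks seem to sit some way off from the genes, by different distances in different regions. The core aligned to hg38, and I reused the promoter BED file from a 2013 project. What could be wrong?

Your 2013 promoter file is almost certainly hg19 or older. Against hg38 peaks, that gives offsets that vary by region, while motif enrichment stays intact.

- To confirm, load the peaks and old BED in IGV on hg38 with its own RefSeq track, and visit APOA1 or APOC3. The peaks should fit the genes while your promoters sit elsewhere. Your earlier session may have been on hg19 too.
- Rebuild the promoters from GENCODE for hg38, taking about 1 kb either side of each start site, minding strand and chromosome naming. LiftOver also works if you need the original definitions. The peaks need no reprocessing.
- When reassigning, also try a 10 to 50 kb window, because HNF4A binds many enhancers and some real targets will lack promoter peaks.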